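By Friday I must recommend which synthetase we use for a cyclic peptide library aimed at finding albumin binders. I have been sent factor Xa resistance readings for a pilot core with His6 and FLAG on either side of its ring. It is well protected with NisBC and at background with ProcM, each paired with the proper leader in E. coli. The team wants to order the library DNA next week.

FLAG stayed next to the ring when the enzyme changed. That highly charged tag is part of the substrate, and it can defeat ProcM while leaving NisBC unhindered, so these readings cannot yet choose our enzyme. I will ask to hold the order, remake the ProcM pilot with the more neutral HA, and assay both versions against enzyme-free controls. Resistance is the digested signal as a percentage of the mock-digested signal. Rescue is not assured, as the evidence is limited, but if HA lifts resistance above background, ProcM remains a candidate with HA in the library.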